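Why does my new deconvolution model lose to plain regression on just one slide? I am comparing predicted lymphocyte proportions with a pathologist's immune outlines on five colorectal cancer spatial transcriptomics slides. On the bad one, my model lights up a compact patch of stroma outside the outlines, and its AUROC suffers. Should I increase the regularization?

Check that patch before tuning anything. Hand outlines can leave out whole infiltrates, so your model may be losing for being right. Collect high-scoring unmarked spots from both models, an equal number of random spots, and some outlined positives. Ask another pathologist to rate the shuffled, spot-sized crops as low, middle or high infiltration, blind to origin and score. Candidates that outrank the random spots (one-sided rank-sum test) and look like the positives indicate an incomplete annotation. Candidates that look like the random spots suggest real false positives. Never relabel on your model's word alone.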